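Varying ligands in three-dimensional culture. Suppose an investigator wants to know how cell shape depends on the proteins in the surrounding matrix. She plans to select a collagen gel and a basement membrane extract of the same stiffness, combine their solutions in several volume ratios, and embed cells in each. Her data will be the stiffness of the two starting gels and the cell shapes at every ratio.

This design needs further measurements, because a mixture need not inherit the stiffness of its ingredients. Pig skin oligomeric collagen at 0.9 mg/mL and undiluted growth factor reduced Matrigel are each near 100 Pa, yet blends containing 50% or 75% Matrigel are softer than the collagen, with fibrils that look fewer and shorter. A shape change attributed to ligands could therefore be mechanical. At 25% there is no clear softening, though the evidence cannot exclude a modest drop.

The extract may interfere with connections between fibrils, or dilution may be the whole explanation. Nor is the pattern established for rat tail collagen, stronger stocks or other extracts. Every formulation should therefore go through the following procedure.

First, decide how large a stiffness difference the experiment can tolerate. Failing to find a significant difference does not show equivalence.

Second, and most importantly, measure the storage modulus, G′, of both pure gels and every planned blend, beginning with 50:50 and including 25% extract if it will be used. Keep to one extract lot. Polymerise each sample on the rheometer for 30 minutes at the culture gelling temperature, normally 37 °C, and read at 1 Hz and 1% strain, in triplicate.

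Third, calculate each final concentration as stock concentration multiplied by volume fraction. Collagen at 0.9 mg/mL becomes about 0.68, 0.45 and 0.23 mg/mL at 25%, 50% and 75% extract.

Fourth, examine fibril length and branching by confocal reflection microscopy. To learn what the extract does beyond dilution, compare each blend with collagen diluted equally in buffer.

Fifth, for any blend that is too soft, try a stronger stock that keeps final collagen unchanged. The extract is still diluted and success is not assured, so repeat the measurement.

Accept a stiffness match only when G′ agrees within the chosen tolerance, recognising that architecture may still differ. Failing that, reformulate and remeasure, or report stiffness as a confound.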